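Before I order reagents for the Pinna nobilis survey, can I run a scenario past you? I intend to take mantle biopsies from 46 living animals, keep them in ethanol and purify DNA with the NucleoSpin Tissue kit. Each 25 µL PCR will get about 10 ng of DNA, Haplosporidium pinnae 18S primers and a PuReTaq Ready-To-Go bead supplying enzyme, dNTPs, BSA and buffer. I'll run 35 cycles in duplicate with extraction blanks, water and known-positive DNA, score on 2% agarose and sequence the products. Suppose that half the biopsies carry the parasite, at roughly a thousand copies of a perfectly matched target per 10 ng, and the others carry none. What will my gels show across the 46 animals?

I'll follow the parasite DNA from the mantle onward. A biopsy could miss an infection concentrated in the digestive gland, and resistant spores could escape lysis, but your scenario already puts about a thousand copies in each 10 ng from a positive biopsy. Those losses matter for interpreting a real survey, yet they don't reduce that stated input. Ethanol preserves DNA well, and a silica column recovers host and parasite DNA together.

Next I ask what travels with it. Mollusc mantle contains mucopolysaccharides and pigment that can inhibit PCR, and a separate positive control would not reveal this. However, the column removes much of that material, 10 ng usually requires only a small volume of eluate, and the bead's BSA binds many remaining inhibitors. Drying the membrane properly removes residual ethanol. Inhibition would have to be severe to erase the bands, and I don't expect that under these conditions. Spiking a few negative extracts with positive DNA would check it cheaply.

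In the tube, a thousand copies is far too many for an aliquot to miss by chance. Even at a modest 1.7-fold gain per cycle, 35 cycles gives roughly a hundred billion molecules, or some tens of nanograms for a product of a few hundred base pairs. That is visible on 2% agarose, and better efficiency would take the reaction to its plateau. Host 18S could divert the primers if they were broadly eukaryotic, but parasite-specific primers should discriminate against it, 10 ng is a light background, and your sequencing will confirm the product's identity.

I expect about 23 animals to show a clear band of the expected size in both duplicates, and the other 23 to show no specific band. The known-positive DNA should amplify, the extraction blanks and water should remain negative, and the sequences should match Haplosporidium pinnae. The planned reagents are suitable to order.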